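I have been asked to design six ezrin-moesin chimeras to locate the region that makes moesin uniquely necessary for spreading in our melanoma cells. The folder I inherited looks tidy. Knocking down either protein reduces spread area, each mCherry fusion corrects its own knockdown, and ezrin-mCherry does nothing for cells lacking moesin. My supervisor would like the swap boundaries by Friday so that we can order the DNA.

The chimeras only make sense if ezrin really cannot stand in for moesin, and all I know is that ezrin-mCherry cannot. Its success in the ezrin knockdown feels reassuring, but a partly hindered protein could meet its usual demands and still fall short of moesin's. I could spend months mapping which region helps a protein tolerate mCherry.

So my first order will be for plain ezrin and plain moesin, both resistant to knockdown. I will put mCherry behind an IRES, where it marks the cells without being attached to either protein.

Each knockdown then gets marker alone, plain ezrin, plain moesin or one of the old fusions, all in the same session. I will measure spread area in red cells and compare each group with both the marker-only knockdown and undepleted controls, which lets me tell partial recovery from full recovery. I also need blots against ezrin and moesin themselves, or I might blame the tag for a shortage of protein.

What would change the plan? If plain ezrin restores spreading after moesin loss, it can substitute at that dose, and this assay gives me no moesin-only function to map. If it is adequately expressed, fixes its own knockdown and still fails where plain moesin works, I have evidence of a real difference. Then I will build the chimeras, also without tags.

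Either answer covers only ezrin replacing moesin in spreading. The reverse swap and any other phenotype need their own verdicts. The successful rescues in the folder still stand.

The old result may well hold, since fusions often behave like native proteins and the evidence for this kind of mismatch is narrow. Two plasmids will let me check. On Friday I will report that tagged ezrin rescued only its own depletion, and that the swaps should wait until native ezrin has been tried.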